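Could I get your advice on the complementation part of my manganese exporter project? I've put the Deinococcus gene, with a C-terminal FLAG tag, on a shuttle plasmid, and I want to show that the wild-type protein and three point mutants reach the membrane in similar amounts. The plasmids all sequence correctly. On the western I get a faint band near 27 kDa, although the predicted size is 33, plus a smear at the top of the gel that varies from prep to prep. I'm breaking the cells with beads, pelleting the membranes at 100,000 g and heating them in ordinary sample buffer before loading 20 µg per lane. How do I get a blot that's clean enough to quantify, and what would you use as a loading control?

Stop heating the samples, since aggregation is the likeliest cause of both the smear and the faint band. Membrane proteins often run fast, so 27 kDa is plausible for your full-length protein.

1. Keep bead beating cold, with protease inhibitors, and clear debris at about 10,000 g before the ultracentrifuge spin.
2. Resuspend the membranes thoroughly and measure protein by BCA before adding reductant.
3. Split one prep in sample buffer with 2% SDS and 50 mM DTT. Compare 30 minutes at room temperature, 30 minutes at 37 °C and your usual heating, alongside an untagged control to confirm the band's identity.
4. If the smear persists, extract with 1% dodecyl maltoside before adding sample buffer, or include 6 M urea without heating.
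5. Transfer to PVDF, and if the signal stays weak, stain the gel for retained protein and try 10% methanol with 0.01% SDS.

For loading, use a total protein stain on the blot, such as Ponceau or a fluorescent equivalent, since soluble housekeeping proteins don't represent membranes. Quantify three independent preps, with a wild-type dilution series to confirm linearity. Inclusion bodies can also pellet with membranes, so check that each mutant extracts into dodecyl maltoside as well as wild type does.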